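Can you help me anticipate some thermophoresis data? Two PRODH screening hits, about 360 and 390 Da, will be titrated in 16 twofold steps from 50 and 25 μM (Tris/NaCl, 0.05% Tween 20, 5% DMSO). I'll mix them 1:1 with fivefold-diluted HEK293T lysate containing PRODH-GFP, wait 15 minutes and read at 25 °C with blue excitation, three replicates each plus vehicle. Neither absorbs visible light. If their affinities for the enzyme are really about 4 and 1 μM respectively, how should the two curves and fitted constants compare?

I'll start with what is in the capillaries. Mixing 1:1 gives top concentrations of 25 and 12.5 μM, falling to about 0.8 and 0.4 nM, with DMSO constant at 2.5% if the lysate has none. Maximum occupancy is then 25/29, or 86%, for the weaker hit and 12.5/13.5, or 93%, for the tighter one. Both curves should bend towards saturation, although neither will have a long plateau. Even a slow association rate of 10,000 per molar per second implies equilibration within several minutes near the midpoints, so 15 minutes should suffice.

Could free compound run short? PRODH-GFP is probably at roughly tens of nanomolar, far below either dissociation constant. Lysate protein, at perhaps a few tenths of a milligram per millilitre, and Tween micelles could sequester some. They would have to hold half the compound to double a fitted constant, which is possible for very greasy molecules, but nothing here points to that.

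I also wonder about binding to GFP itself. To mimic these curves, the tag would need a low-micromolar site for each compound. That is unlikely for a compact barrel and hits selected against PRODH, and neither compound absorbs the excitation or emitted light. A GFP-only lysate titration would be a cheap confirmation, and I expect it to be flat.

So I expect two sigmoidal curves on a log concentration axis, with fitted constants near 4 and 1 μM and the tighter hit shifted about fourfold, or two dilution steps, to the left. The weaker fit will be somewhat less precise because more of its plateau is extrapolated. Signal size and even direction may differ without saying anything about affinity, so I would compare fraction-bound curves. I would fit using the final concentrations, since using the premix values would double both constants.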